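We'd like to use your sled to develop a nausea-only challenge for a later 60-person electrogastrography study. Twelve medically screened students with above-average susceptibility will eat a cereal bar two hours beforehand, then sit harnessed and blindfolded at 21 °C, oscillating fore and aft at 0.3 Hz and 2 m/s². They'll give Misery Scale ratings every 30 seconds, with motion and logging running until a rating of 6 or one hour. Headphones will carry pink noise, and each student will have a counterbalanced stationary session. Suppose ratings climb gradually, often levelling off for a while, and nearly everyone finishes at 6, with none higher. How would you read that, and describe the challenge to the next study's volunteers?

My first question is whether the sled would be causing the symptoms. The stationary session should expose effects of the harness, blindfold and repeated questioning, while the mild temperature and standard snack make heat or hunger unlikely explanations. Fore-and-aft motion at 0.3 Hz is a plausible nausea stimulus, so I'd believe the climb.

Next I wonder how this pilot could look so gentle and still be followed by volunteers vomiting. On the Misery Scale, 6 is slight nausea and 10 is vomiting. Both motion and logging end at 6, so the absence of higher scores is largely built into the procedure. It shows that nobody skipped past 6 between ratings, but says nothing about the following minutes. Symptoms often ease when motion stops, yet they can also surge once nausea begins, and removing the blindfold, unbuckling and standing may provoke them further. Someone could vomit two minutes later and leave a perfect record.

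Do the gradual climb and plateaus reassure me? They suggest that asking every 30 seconds is enough to catch nausea onset, but they describe the milder symptoms before it, and I can't extend that pace beyond 6. Choosing susceptible students makes the pilot a tougher test, but only if their worst moments are recorded. Even no vomiting among twelve fully observed people would be compatible with a true rate of roughly one in five.

I'd read this as a challenge that reliably brings susceptible students to slight nausea, with peak severity unknown. I'm confident these data couldn't establish that it is nausea-only, though unsure how often it would overshoot. I'd make two changes. First, continue ratings and record retching or vomiting through dismounting, for roughly 30 minutes and until recovery. Second, tell volunteers: "The motion is intended to cause nausea. We stop when you report slight nausea, or whenever you ask, but symptoms may persist or worsen afterwards, and you may vomit."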